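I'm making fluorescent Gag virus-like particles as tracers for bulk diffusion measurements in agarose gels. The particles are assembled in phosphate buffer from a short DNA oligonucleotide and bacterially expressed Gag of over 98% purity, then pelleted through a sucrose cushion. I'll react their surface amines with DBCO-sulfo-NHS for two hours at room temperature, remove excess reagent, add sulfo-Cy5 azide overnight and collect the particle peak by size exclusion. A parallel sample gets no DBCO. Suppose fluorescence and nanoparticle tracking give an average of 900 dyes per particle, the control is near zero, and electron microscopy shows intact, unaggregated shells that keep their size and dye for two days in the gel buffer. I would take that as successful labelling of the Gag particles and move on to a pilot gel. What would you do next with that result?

For a bulk diffusion measurement, the fluorescence has to travel with particles of a known size. Free dye would be the most damaging alternative, since even a modest fraction would spread quickly and inflate the apparent mobility. Size exclusion should remove it, and your nearly blank control shows that unreacted azide neither sticks appreciably to the shells nor trails into their peak.

That control cannot tell you which amines reacted, so could something other than Gag be carrying the signal? The bases of an ordinary DNA oligonucleotide react poorly with NHS esters, and phosphate offers no competing amine. Bacterial proteins would react, but they make up under 2% of your starting protein and would have to accompany the particles through both the cushion and the column. These shells are assembled without a membrane, leaving Gag directly accessible. With a few thousand copies in a typical shell, 900 dyes is less than one per protein, which requires no unusual explanation.

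Modifying lysines could weaken the binding of Gag to DNA, and DBCO adds some hydrophobicity. The shells might then shed labelled subunits or clump during the overnight reaction or afterward. However, you collect the particle peak after labelling, and the shells remain intact, separate and labelled for two days in the very buffer you will use. That addresses both concerns directly. The figure of 900 is approximate, given counting error and possible quenching between neighboring dyes, but a diffusion coefficient does not depend on knowing it exactly.

What remains unknown is how the particles behave in agarose, where they may be hindered or trapped depending on pore size. More analysis of the conjugate in solution would use up material without answering that, whereas a gel will answer it and show whether the signal is bright enough at your working concentration.

I would accept the labelling as successful, with good confidence, and run the pilot gel as you propose. Keep that first measurement within the two days over which you have shown the particles to be stable.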